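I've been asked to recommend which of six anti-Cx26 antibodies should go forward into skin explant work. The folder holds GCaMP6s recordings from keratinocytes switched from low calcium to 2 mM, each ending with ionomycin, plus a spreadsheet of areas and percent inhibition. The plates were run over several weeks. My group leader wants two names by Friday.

I could just sort the spreadsheet, but every percentage depends on its untreated control, so I need those raw traces first. I'm looking for a quick spike and then a wide hump at two to three minutes. The hump, perhaps store release amplifying the influx, makes up the bulk of the area. Without it I could be ranking noise.

Next I'll look up each day's preincubation buffer. Someone could reasonably have gone from 60 to 20 µM calcium to open more channels, and that can erase the hump. I'll also confirm that the final concentration really reached 2 mM.

Plates with spike-only controls stay out of the ranking and get repeated on fresh cultures after 15 minutes at 60 µM. That boundary isn't well established, so I'll bracket it and see where 100 µM flufenamic acid stands furthest from untreated.

For usable plates, I'll integrate baseline-subtracted, ionomycin-normalized fluorescence from the switch until just before ionomycin, then compute 1 − antibody area/control area at matched doses. That index may be nonlinear, so close contenders get a dye uptake check before I name two.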